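A methanogenic enrichment can degrade uniformly 13C-labelled hexadecane many weeks later than unlabelled hexadecane. If you harvest a DNA stable isotope probing (SIP) experiment on one date taken from the usual methane curve, you then compare different growth stages and risk recovering too little labelled DNA. Where unlabelled bottles take four months to start, labelled ones can take about two months more, and some may still be inactive then. Those that start late can still yield usable labelled DNA.

The cause is unknown. Ordinary carbon kinetic isotope effects are small, but some organisms may be sensitive to nearly pure 13C. An inhibitory impurity in the labelled preparation could also explain the lag. Either way, labelled and unlabelled substrates are different reagents, and a time course on one does not establish the time course on the other.

The delay occurs in the oilfield consortium M82 given 99 atom% hexadecane in a heptamethylnonane carrier, and slower conversion of labelled hexadecane has also been reported elsewhere. Another methanogenic culture, however, is reported to grow similarly on labelled and unlabelled toluene. Another substrate and community, or another reagent lot, may therefore behave differently, and neither the delay nor its size should be assumed.

With any similar slow culture, monitor both treatments by default, since gas measurements cost little compared with repeating the incubation. Harvesting by growth phase is a workable way to obtain interpretable gradients, although it does not shorten the lag.

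1. Inoculate labelled, unlabelled and substrate-free bottles from one culture. Include spare labelled bottles and leave room for extra months of incubation.
2. Measure headspace methane in each SIP bottle every one to two weeks, with at least three bottles per treatment.
3. Subtract the methane in the substrate-free controls and compare the labelled and unlabelled curves.
4. Harvest each treatment during its own exponential phase, even if the dates are weeks apart. Take only active bottles, and compare gradients from corresponding phases.

If a lag appears and its cause matters to your conclusion, check the labelled stock's purity and concentration by GC-MS, and try a repurified or independently made lot. If the lag disappears, change the reagent. If it persists, isotope sensitivity becomes more plausible, so budget extra time or try a lower labelling level.

If monitoring is impossible, the first thing to try is to harvest some labelled bottles with the unlabelled ones and keep others for later. No particular spacing is established.

A shared harvest date is right when the labelled and unlabelled curves coincide for your own culture and reagent lot. If they overlap, harvest together. If they separate, harvest each treatment when it reaches the intended growth phase.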